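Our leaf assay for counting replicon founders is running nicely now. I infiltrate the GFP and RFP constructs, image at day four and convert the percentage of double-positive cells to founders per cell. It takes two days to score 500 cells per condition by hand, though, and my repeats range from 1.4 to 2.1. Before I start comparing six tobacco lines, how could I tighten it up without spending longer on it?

First, record green-only (G), red-only (R) and double-positive (B) cells separately, which adds almost no time. The usual conversion assumes equal colours, but replicons can establish unequally, even from one plasmid. Skew makes doubles rarer, so a drifting share could explain some of your spread or mimic a difference between lines.

Calculate green founders as ln(1 + B/R) and red as ln(1 + B/G), then add them. Try this on your existing data, and report the green share too. Pool fields within each plant, and score more if either single-colour class is nearly empty.

Then I'd automate the counting and score fewer cells from more plants. With 500 fluorescent cells and balanced colours, counting error is only about 0.1 founders (one standard error), so any remaining spread probably comes mostly from leaves and infiltrations.

1. Segment cells with Cellpose and measure both channels in Fiji or CellProfiler. Fix the imaging settings, set thresholds from single-colour controls, and validate against images you've already scored. If cell outlines segment badly, score nuclei, provided both reporters show there.
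2. Score about 150 cells from each of six plants per line, across several preselected fields, and treat the plant as the replicate. Until automation is ready, 80 cells per plant keeps your workload the same.
3. Match plant age, leaf position and imaging time, avoiding veins and the syringe wound.
4. Use one Agrobacterium mix for all lines, with fixed ODs and induction time, since dose can affect founder number if delivery is limiting.
5. Run all six lines on each of three days, with two plants per line, and include day in the analysis.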